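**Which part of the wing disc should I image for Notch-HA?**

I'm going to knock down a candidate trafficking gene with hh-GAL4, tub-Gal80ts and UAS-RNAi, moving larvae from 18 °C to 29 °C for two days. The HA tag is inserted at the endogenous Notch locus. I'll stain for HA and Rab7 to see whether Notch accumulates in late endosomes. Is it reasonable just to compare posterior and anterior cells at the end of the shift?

When tagged Notch is made under hh-GAL4 and Gal80ts control, a two-hour warming reveals new protein in the ER of scattered cells. That early window matters if you want to follow a transgene's product from synthesis, and a long induction misses it.

Your Notch comes from its own locus, however, so it is made before and throughout the shift. The temperature switches on only your RNAi. Yes, keep the two-day induction, take stacks spanning both compartments, and compare HA in Rab7-positive endosomes between the posterior cells and the anterior cells of each disc.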